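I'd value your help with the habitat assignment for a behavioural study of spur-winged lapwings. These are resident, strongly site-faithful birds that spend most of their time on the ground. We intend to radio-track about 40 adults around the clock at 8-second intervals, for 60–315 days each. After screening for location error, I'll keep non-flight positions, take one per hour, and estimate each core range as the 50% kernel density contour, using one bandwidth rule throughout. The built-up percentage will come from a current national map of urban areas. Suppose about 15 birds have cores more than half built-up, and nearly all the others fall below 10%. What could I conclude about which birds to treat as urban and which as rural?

The assignment depends on whether your cores represent where the birds spend their time, so it is reasonable to ask whether keeping one fix per hour could distort them. That would require too few points or a schedule that consistently misses an important place. Here you would have up to roughly 1,400–7,500 positions per bird, spread across day and night, which is ample for a 50% contour. Hourly sampling can miss brief excursions, but these contribute little to the core of a site-faithful resident, and denser sampling would mostly repeat the same locations. Another interval might shift the contour edges slightly, whereas moving a bird between your groups would take a change of more than 40 percentage points in built-up cover.

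You can therefore treat the roughly 15 birds with cores more than half built-up as urban, and those below 10% as rural. Any cutoff within that gap gives these birds the same labels. State your rule, and report the few remaining birds as intermediate, leaving them out of the two-group comparison.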